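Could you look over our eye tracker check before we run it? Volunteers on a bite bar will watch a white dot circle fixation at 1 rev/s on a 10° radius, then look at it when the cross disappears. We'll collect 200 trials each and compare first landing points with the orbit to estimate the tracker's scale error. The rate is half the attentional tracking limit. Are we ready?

Head movement is the usual concern, but your bite bar deals with that. I'd hesitate over justifying a movement measurement with a limit on attention. Being able to follow something doesn't guarantee an accurate movement towards it, and any error in the movement gets charged to whatever you meant to measure.

Here that is the tracker. Your dot travels at 63°/s, where saccades cover only about 70% of the radius, so a perfect instrument would seem to read 30% low.

For reasons still unknown, saccades to revolving targets fall short well below the tracking limit, apparently according to linear speed. Set the ceiling from the gain (amplitude divided by radius) that you can accept. A gain of 0.85 allows about 20°/s, so the highest rate is 20/(2πR), or 0.32 rev/s at your radius. Even that shortfall would spoil a scale check, so for this job stop the dot and calibrate on settled fixations. Keep the ceiling for later experiments in which the target has to move.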